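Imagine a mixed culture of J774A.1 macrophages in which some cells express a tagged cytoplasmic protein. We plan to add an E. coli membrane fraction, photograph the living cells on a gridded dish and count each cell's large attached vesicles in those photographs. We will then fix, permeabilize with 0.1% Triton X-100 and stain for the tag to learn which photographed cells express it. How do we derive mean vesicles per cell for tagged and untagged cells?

Let a cell carry N visible vesicles while alive, and let L be the number lost during processing. A count made after staining is then at most N − L.

For these macrophages, L can be substantial. Their fixed vesicles detach in a mere 0.01% SDS plus 0.004% Triton X-100, and milder staining also loses many. Counts taken from stained cells therefore call for trace detergent and careful washing, and give only a lower bound on N.

Our counts come from photographs of living cells, taken before any fixative, wash or detergent. We record N directly, so L never enters the calculation. The stain supplies only a label, T, which is 1 for a tagged cell and 0 otherwise. That label is read from the cell body, whether or not its vesicles remain.

Summing over the photographed cells gives the two means:

Tagged mean = Σ(T × N) / ΣT

Untagged mean = Σ[(1 − T) × N] / Σ(1 − T)

We can stain with the usual Triton protocol, match cells by grid position and compare these means directly.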